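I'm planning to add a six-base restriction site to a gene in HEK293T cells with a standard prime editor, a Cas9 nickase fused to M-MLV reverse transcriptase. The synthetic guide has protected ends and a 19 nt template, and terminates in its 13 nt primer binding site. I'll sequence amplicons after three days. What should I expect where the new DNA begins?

You are relying on a short pairing to position a reverse transcriptase, which can fail if the template offers somewhere the enzyme would rather start. That probably happens in nick-primed insertion by LINE-1 ORF2p, which favours poly(A) and tolerates mismatches. There, a 13 nt site can leave half the first-strand junctions faulty, and about 30 nt does better.

Such mispriming needs a tail beyond the binding site, and your RNA ends at the site itself. You also have a different enzyme, for which 13 nt is a customary starting length.

Expect edited alleles to run cleanly from the nick into the templated sequence in most cases, with efficiency depending on the locus. Order the guide as designed, and score edits and indels in the ordinary way.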